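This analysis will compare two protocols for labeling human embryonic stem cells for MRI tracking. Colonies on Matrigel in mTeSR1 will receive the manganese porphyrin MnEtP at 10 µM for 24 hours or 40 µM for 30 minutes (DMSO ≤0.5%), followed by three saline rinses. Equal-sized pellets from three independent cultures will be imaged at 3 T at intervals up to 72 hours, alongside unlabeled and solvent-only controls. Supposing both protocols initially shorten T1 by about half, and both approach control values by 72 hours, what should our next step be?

Similar initial shortening and similar fading would favor the 30-minute protocol, which gives the same contrast in far less time.

That reading would be undermined if the fading reflected labeled cells dying and being replaced, which equal-sized pellets could conceal. However, ordinary growth is enough to explain it. Halving T1 doubles the relaxation rate, and roughly three divisions in 72 hours would leave an eighth of that excess, putting T1 near 90% of control even without efflux. Heavy killing would also be evident as detaching colonies and poor harvests beside the solvent controls. The fading therefore gives no reason to suspect toxicity, although MRI cannot establish that differentiation is unaffected.

We will take 40 µM for 30 minutes forward as a short-term label, with useful contrast expected for about one to two days in dividing cells. The next step is the usual validation before transplantation: comparing viability, growth, OCT4 and NANOG expression, and three-germ-layer differentiation with the solvent controls, while keeping the 24-hour protocol as a fallback.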